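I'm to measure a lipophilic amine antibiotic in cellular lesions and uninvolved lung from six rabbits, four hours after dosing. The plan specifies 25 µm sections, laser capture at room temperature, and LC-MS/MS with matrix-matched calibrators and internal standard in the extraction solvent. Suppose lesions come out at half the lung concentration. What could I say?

I would be dividing two numbers whose early handling nothing has monitored. Unseen losses cancel in a ratio only when both sides lose the same fraction, and unlike materials needn't do so.

Here the unmonitored stretch runs from cryostat to extraction, and neither calibrators nor internal standard can see into it. With this sort of drug, recovery from lesions can be about a quarter of that from lung, probably owing to degradation or incomplete release. If mine behaves that way, "half" really means double, and I'd be reporting exclusion of a drug that accumulates.

So the raw result would show only that drug reaches both regions. To rank them, I need homogenates of lung and closely trimmed lesions from these same rabbits. I'll calculate each tissue's recovery, f, as the geometric mean of its per-animal capture-to-homogenate ratios. Then I'll report 0.5 × f(lung)/f(lesion), labelled as scaled, with an interval that includes the uncertainty in both factors.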